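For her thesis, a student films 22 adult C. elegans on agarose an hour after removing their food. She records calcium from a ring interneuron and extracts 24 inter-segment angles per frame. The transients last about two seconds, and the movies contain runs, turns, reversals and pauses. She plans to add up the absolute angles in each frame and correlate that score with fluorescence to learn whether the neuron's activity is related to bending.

**1. Why could her plan miss a real relationship?**

Her score combines the regular crawling wave with turning. When either grows, the other tends to shrink, so the score may hardly move while posture changes considerably. Switching to signed means or phase tests may not help, because an amplitude change need not prefer a side or a point in the cycle. Correlation over a whole recording can also dilute brief effects.

**2. What should she calculate instead?**

She should split posture into two modes and follow each around the transients.

First, she pools wild-type angle vectors θ from travel and turning and runs principal component analysis. These components, the eigenworms, stay fixed for all animals and conditions.

Next, she uses the leading pair to reconstruct undulation, u = (θ·e₁)e₁ + (θ·e₂)e₂, and takes all the rest as turning, r = θ − u.

For every frame, she computes U = Σ|uᵢ| and T = Σ|rᵢ|. Total bending, Σ|θᵢ|, needs its own calculation because it is generally not U + T.

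Finally, she keeps forward movement and averages all three around calcium peaks, starting with two-second comparison windows, even if overall correlations are negligible. Reversals and pauses are examined separately because they can bring large calcium signals of their own.

**3. How should she check and interpret the outcome?**

Four eigenworms should capture about 85% of the variance or more. Plotted against body position and time, u should show travelling waves whose frequency follows speed. T should increase on curved paths, and its largest values need inspecting for faulty tracking. An effect should recur across animals and be absent with time-shifted calcium or a calcium-insensitive fluorophore. These checks matter because the neural evidence so far rests on a single cell type.

If U and T move oppositely, activity accompanies a change in the kind of bending. That is one observation, since the modes are already inversely related, and it cannot distinguish motor command from sensory feedback. Both could also turn out flat.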